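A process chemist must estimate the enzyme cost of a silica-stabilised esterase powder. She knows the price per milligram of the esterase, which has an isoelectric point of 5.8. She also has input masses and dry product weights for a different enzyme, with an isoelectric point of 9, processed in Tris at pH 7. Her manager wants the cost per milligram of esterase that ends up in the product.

The usual estimate carries over the old powder yield, which wrongly assumes that both enzymes enter silica equally well. Silica is anionic and probably attracts an acidic esterase poorly, so Tris may give essentially no filterable product. Weight also includes silica, and magnesium can add precipitate while capturing little enzyme.

Start instead from conservation of mass. Input protein M divides among solid, supernatant S and wash W. The captured fraction is therefore f = 1 − (S + W)/M. At price p, each captured milligram costs p/f, which soars as f approaches zero.

Buffer choice thus dominates the cost. Using 50 mM glycine at pH 7.4, without Tris or additives and with pH monitoring, can bring f near one. Its generality is unproven, so measure f in glycine, Tris and Tris with 20 mM calcium chloride, against protein-free blanks. Treat 1 mL of 1 mg/mL esterase with prehydrolysed tetraethyl orthosilicate at 1:50 for an hour, centrifuge at 14,500 × g, wash with water and assay. Cost the best condition, then adjust for measured filtration and release losses.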